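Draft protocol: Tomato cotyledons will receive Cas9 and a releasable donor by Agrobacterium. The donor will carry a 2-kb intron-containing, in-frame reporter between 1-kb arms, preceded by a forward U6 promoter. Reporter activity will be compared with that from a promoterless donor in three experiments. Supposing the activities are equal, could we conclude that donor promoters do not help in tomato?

Comments: The conclusion covers every configuration, while the experiment samples one. Where placement may alter an effect, repeating that configuration only makes a narrow answer more precise.

Equal activities would show no detectable benefit from left-forward U6 at this locus, and a broader claim could bury a working design. In Nicotiana benthamiana, on limited evidence, a right-end U6 can help about fourfold where a left-end one does not. The cause is unknown, so in tomato this is a suspicion to check.

1. Add a matched donor with U6 outside the right arm, reading antisense to the insert.
2. Test all three with identical nuclease and guides, in at least three independent experiments, normalising to promoterless.
3. Report any null by position and orientation.
4. Consider another promoter class or the basic donor only after both placements have been tested.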